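Copper and zinc can restore full activity to the metal-free enzyme SOD1 while its free cysteines become oxidized. I read that the preparation may then fail to aggregate, possibly because of that oxidation, so the metals get too much credit for protecting it.

Fixing fly testes in strong acetic acid has a comparable catch. A stain meant to reveal DNA only where a labeled strand has been digested gives signal without any label, probably because acid breaks the DNA and lets the enzyme in. In both cases, getting the specimen ready changes the molecules under study.

Now I turn to my own job.

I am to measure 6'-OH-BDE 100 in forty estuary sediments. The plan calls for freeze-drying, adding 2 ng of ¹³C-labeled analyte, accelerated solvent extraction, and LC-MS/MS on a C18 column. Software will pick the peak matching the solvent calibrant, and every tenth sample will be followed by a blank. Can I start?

I too am assuming that what leaves a severe treatment is what entered it. My extraction corresponds to the metal loading or fixation, and my analyte to the cysteines or DNA. The analogy cannot tell me what forms, but that much is known: both native and labeled compound give an unidentified OH-pentaBDE just ahead of the parent, more so after extraction. The software would discard it, understating recovery and perhaps missing weak positives. Blanks would not warn me.

Unlike the microscopist, who weakens the acid, I can keep my treatment and count its product. Before starting, I will establish the retention offset from an extracted matrix spike and a solvent standard. I will widen the window, place both peaks by the labeled trace in each injection, and require coelution and the confirmation transition for native peaks. Throughout the batch, my ratio will be (native parent + product)/(labeled parent + product).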